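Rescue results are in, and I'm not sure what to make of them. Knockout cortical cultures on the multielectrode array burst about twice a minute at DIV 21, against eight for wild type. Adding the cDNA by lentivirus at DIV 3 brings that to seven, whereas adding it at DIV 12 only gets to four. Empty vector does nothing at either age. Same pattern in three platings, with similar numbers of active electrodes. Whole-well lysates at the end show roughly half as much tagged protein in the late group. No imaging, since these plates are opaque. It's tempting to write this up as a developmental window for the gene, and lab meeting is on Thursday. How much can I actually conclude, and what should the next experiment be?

You can conclude that early re-expression largely restores bursting, but not yet that there's a developmental window. The late group had half the protein and half the time (9 versus 18 days), and lysates can't distinguish fewer transduced neurons from less protein per neuron.

I'd run one experiment addressing all three:

1. Titrate virus at both ages, including an early dose giving half the protein.
2. Record through DIV 30, giving the late group 18 days, alongside age-matched wild type and empty vector controls.
3. Stain sister coverslips for the tag and NeuN to measure coverage, since the matrix around older neurons may impede lentivirus. If late coverage is low, try 10 to 30 U/mL hyaluronidase with the virus, treating all groups alike and checking that the enzyme alone doesn't alter bursting.

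If late rescue still lags with these matched, a window becomes plausible, and an inducible construct could confirm it. For Thursday, say "near-complete early rescue, partial late rescue at lower expression."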